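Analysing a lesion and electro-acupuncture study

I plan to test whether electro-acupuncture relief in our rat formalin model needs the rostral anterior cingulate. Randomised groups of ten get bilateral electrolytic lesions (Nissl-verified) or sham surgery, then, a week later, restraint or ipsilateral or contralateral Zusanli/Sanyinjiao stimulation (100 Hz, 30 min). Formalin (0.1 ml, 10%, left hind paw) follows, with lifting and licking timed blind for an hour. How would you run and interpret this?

Your lesion current does more than remove cingulate neurons: it cuts passing fibres and, with steel electrodes, deposits irritant iron. Small lesions made with platinum-iridium limit this, and Nissl staining will show gross encroachment on the cingulum or motor cortex. This narrows the anatomical claim without undermining the comparison.

Restraint can itself produce analgesia, while needles and current could alter leg movement. Habituation and identical restraint should handle the stress, and lasting weakness is unlikely at mild twitch intensity. Surgical anaesthetic will have cleared within the week. Formalin also fixes tissue locally, and your dose is strong, but it should leave ample behaviour to suppress. Your lesioned restraint group will reveal any floor effect.

Injecting only the left paw does tie ipsilateral stimulation to the left leg. To mislead you, though, the two legs would need substantially different dependence on the cingulate. With bilateral lesions and largely symmetrical pathways, that is much less likely than a difference between segmental and supraspinal inhibition.

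I would run the six groups as planned, scoring roughly 0–10 and 10–60 minutes separately. Test the surgery-by-stimulation interaction, comparing each stimulation group with its own restraint control. Relief that shrinks after lesions, with control pain behaviour preserved, means the region or its passing fibres is needed. Loss of only contralateral relief would suggest that segmental inhibition sustains the ipsilateral effect, while preserved relief on both sides would argue against a requirement.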